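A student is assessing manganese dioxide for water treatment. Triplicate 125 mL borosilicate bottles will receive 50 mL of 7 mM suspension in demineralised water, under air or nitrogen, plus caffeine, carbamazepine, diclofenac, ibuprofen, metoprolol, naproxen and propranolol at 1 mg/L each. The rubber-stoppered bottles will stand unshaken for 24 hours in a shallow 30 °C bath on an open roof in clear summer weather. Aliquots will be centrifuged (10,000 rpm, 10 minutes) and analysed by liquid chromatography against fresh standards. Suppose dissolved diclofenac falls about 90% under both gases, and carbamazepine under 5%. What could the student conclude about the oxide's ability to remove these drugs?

Let's list what else is acting on the drugs besides the oxide, because fresh standards only tell us how much has gone. First, could we lose them to glass, rubber or centrifuge tubes? At 1 mg/L, diclofenac is well dissolved and, near neutral pH, mostly an anion with little affinity for glass. Standing bottles barely wet their stoppers, and the drug hardly hydrolyses in a day at 30 °C. We might lose a few percent by these routes, but nothing like 90%.

Now let's look at where the bottles are standing. They get a whole day of summer sun, and borosilicate transmits UVA and a good part of the UVB. Diclofenac's absorption tails into that range, and it photolyses efficiently, losing chloride and closing to a carbazole. Its half-life in clear, sunlit water is roughly tens of minutes to a few hours. We only need a little over three half-lives for 90% loss. The reaction needs no oxygen, so nitrogen won't stop it, and carbamazepine is far more photostable. Sunlight alone therefore predicts our whole pattern.

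Would the dark oxide shade the solution? We have about 30 mg per bottle, which would screen some light while suspended. Without shaking, though, much of it should settle, leaving an illuminated liquid with poor contact with the solid. Manganese dioxide can oxidise diclofenac, especially in acidic water, but that would also spare carbamazepine and work under either gas, so we can't separate the two explanations.

We therefore can't credit the diclofenac loss to the oxide, and photolysis probably accounts for much of it. We can say only that carbamazepine is barely removed under these conditions. To measure the oxide's contribution, we should repeat with foil-wrapped, mixed bottles at controlled pH, with and without oxide, and add a sunlit oxide-free set to measure photolysis.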